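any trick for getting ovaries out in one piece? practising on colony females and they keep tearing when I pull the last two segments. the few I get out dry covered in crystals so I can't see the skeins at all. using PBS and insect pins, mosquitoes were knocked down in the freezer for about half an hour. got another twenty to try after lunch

Switch to distilled water and skip the long freeze. The crystals are dried PBS salts, and half an hour in the freezer has probably frozen the tissue, making it fragile. Give the next lot a minute or two, just until they drop, then hold them in a dish on ice. Do about five at a time, using unfed females, since yolk hides the skeins.

Lay each in a drop of water, steady the thorax with one pin, and nick the cuticle on both sides between segments six and seven. Draw the tip away slowly, keeping everything submerged. If the ovaries resist, stop pulling, slit the abdomen along its side and tease them out. Mounting the pins in wooden sticks gives much better control.

Move the ovaries by the attached tip into a small, clean drop of distilled water, trim the tip off, and air dry without a coverslip. If they swell too fast while you work, dissect in PBS and rinse through two drops of water instead. Read at 100x and confirm at 400x with the condenser iris partly closed. One intact ovary is enough.

Try a gentle water rinse and redrying on this morning's slides, too, as they may still be readable.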